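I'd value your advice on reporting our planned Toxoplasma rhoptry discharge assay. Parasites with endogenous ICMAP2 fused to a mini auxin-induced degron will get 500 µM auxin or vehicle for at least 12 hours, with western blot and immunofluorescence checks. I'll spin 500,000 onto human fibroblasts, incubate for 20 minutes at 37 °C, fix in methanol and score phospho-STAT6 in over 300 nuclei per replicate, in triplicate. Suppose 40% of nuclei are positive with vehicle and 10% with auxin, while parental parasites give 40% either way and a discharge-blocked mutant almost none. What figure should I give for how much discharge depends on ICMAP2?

I'd report that ICMAP2 depletion reduces rhoptry discharge by about 75%, as measured by phospho-STAT6-positive nuclei. Going from 40% to 10% leaves a quarter of the control signal, so the drop of 30 percentage points is a three-quarters reduction.

The controls make that a clean comparison. The parental line gives 40% either way, so auxin itself isn't impairing discharge or the host response. The tagged line also gives 40% with vehicle, so the tag carries no evident cost. And the discharge-blocked mutant gives almost nothing, which means there is little background to subtract and the remaining 10% reflects real discharge.

I do wonder whether leftover ICMAP2 could be supporting that remainder. For that to shift the figure much, a functionally useful pool would have to survive the treatment. But this degron usually clears its targets within a few hours, and you're allowing at least twelve, long enough for the parasites to divide and build new apical complexes under depletion. Your blot and immunofluorescence would also reveal a substantial surviving pool or a subpopulation that didn't respond. Any trace below detection could only make the measured effect a little conservative, and the figure would still be right for depletion. With those checks showing the expected loss, I wouldn't adjust it.

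For the uncertainty, calculate the reduction for each replicate against its matched vehicle control, then give the mean and spread of those three values alongside the raw percentages. The sentence could read: "ICMAP2 depletion reduced rhoptry discharge by approximately 75%, from 40% to 10% phospho-STAT6-positive host nuclei, whereas auxin had no effect on parental parasites."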